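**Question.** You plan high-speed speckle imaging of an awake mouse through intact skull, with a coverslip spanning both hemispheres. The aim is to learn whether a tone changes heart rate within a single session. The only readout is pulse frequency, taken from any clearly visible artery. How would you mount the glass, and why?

**Model answer.** Light must cross an adhesive, and adhesives that harden unprompted can capture bubbles and drying flaws before anyone can remove them. Cyanoacrylate may therefore leave blind spots, although laboratories disagree about how troublesome these are. They matter when particular locations are needed. In bilateral connectivity mapping, each hidden pixel also disqualifies its mirror partner, which favors NOA61, an adhesive that can be corrected before UV curing.

Here, however, any artery will serve, because all are driven by one heart. Hiding some cannot change the frequency in the rest.

I would use ordinary cyanoacrylate on clean, dry, untreated skull, lower the coverslip, and let it set. I would then check the image for a clear artery, as the measurement requires anyway, and record before and after the tone.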